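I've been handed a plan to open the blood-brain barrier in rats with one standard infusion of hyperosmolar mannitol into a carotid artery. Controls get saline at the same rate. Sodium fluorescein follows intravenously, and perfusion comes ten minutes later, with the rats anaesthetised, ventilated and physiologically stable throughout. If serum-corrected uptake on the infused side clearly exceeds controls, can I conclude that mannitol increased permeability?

This uses one strong insult to get a measurable effect, which makes me wonder whether an adequate dose would leave only selected survivors. That can happen with lipopolysaccharide in C57BL/6 mice. One evening injection may do little at 3 mg/kg and kill at 5, while 2 mg/kg on two evenings can give survivable leak. Results are mixed across labs, so I'd pilot that if it were my model.

But that bind requires animals to live through a systemic illness while leak develops. Osmotic opening takes minutes, and these rats are sampled under the same anaesthetic. There is no day of sickness to thin the group.

I'll keep the single infusion, and read higher uptake than in saline controls as increased permeability to fluorescein.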